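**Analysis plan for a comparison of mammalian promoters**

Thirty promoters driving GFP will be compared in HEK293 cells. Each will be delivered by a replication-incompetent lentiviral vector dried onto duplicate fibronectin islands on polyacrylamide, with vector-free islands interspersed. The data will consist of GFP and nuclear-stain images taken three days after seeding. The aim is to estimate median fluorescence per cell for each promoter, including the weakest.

Conventional washes before and after seeding can spread constructs between islands, making weak promoters appear active. Because undisturbed vector largely stays in place, the primary analysis will use dishes seeded without rinsing, rested for 30 minutes at room temperature and incubated in the same medium. Contamination will be reported as fluorescent cells divided by total cells on vector-free islands. Since support for this choice is qualitative and from one laboratory, rinsed dishes from the same print run will also be scored, and washing will be adopted only if they prove cleaner.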